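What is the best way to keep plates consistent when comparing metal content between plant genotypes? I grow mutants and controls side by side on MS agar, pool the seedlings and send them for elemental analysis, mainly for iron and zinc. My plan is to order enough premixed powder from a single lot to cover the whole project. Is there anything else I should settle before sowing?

Make your reference medium yourself from the individual MS salts, with the standard iron-EDTA. A premix may contain citrate, which is not in the original formula, and 50 µM is substantial beside MS's 100 µM iron and 30 µM zinc. It can reduce seedling iron and leave a susceptible mutant with around half its control's zinc. Neither a shared lot nor a shared plate helps, because the genotypes respond differently.

Split your homemade batch three ways and add 0, 0.5 or 1 mL of 100 mM citrate per litre, keeping all at pH 5.7. Sow every genotype on each. Collect at least three pools of roughly 200 seedlings at exactly day 10, plus a later harvest if possible. Work out mutant-to-control ratios for each metal, then test for a genotype-by-citrate interaction.

Keep the citrate plates in the design, since the baseline alone could hide a real, conditional defect. Publish the medium's source and citrate concentration.

The evidence is thin, and it is unclear how many products are affected. Ask your supplier for every ingredient and run the powder beside your own medium.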